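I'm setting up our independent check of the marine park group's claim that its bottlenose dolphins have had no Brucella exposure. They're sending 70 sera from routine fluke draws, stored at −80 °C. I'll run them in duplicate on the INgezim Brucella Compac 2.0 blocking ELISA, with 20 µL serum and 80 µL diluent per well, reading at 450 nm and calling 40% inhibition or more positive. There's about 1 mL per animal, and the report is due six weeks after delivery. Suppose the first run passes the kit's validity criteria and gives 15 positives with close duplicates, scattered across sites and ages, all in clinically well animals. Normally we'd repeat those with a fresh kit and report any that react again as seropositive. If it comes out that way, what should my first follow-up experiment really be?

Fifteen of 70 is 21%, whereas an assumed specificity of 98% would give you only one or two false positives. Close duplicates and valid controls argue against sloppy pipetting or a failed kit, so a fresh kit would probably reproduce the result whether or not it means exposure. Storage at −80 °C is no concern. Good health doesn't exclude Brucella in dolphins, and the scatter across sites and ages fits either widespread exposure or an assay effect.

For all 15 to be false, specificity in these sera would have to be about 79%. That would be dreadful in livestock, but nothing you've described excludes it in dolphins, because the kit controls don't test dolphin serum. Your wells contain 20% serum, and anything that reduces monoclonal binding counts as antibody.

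How would a dolphin that had certainly never met Brucella score in those wells? Without that comparison, you can't distinguish 21% exposure from 21% false positives, and the park's animals can't be their own negative reference. You need conditions under which known negatives stay negative and infected dolphins still react.

I couldn't calculate those conditions from your figures. Experimental testing of this kit on dolphin sera is what indicates that the livestock 1:5 dilution gives false positives at about the rate you describe. Some persist at 1:10, while 1:20 appears to remove them without the loss of true positives that begins at 1:40.

I would first retest the 15 in duplicate across those four dilutions, beside culture-positive dolphin sera and an outside panel of known negatives. That takes only 75 µL per animal, and requesting the reference sera now should help you meet the six weeks. Use 1:20, or 5 µL serum plus 95 µL diluent, with the same 40% threshold as your working rule if the references bear it out. Animals still reacting there can be reported as seropositive, while reactions confined to stronger serum should not be reported as exposure. The rule is provisional and applies only to this kit in dolphins.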